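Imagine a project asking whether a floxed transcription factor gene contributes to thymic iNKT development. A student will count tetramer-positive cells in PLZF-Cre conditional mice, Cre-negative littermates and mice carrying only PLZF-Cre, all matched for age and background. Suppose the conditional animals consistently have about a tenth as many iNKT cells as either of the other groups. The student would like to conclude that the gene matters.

When can a cross with this driver give the wrong impression?

The trouble comes when a normal phenotype is read as proof that a gene is unnecessary. PLZF-Cre deletes Il2rb late and in only some iNKT cells, and it leaves residual protein. Thymic populations look normal even though germline loss greatly reduces them. Interpreting such a negative result requires measuring the protein at successive stages.

Does that difficulty affect the student's conclusion?

It does not, because here there would be a large deficit against both control groups. The Cre-negative littermates account for the floxed allele, and the Cre-only mice account for effects of the driver itself. Leftover protein can conceal a need for a gene, but it cannot create one. If some cells kept the factor, the deficit would, if anything, understate its importance.

What should the student do with the counts?

The ordinary comparison is enough, and the claim need not wait for a protein time course. The student should compare absolute numbers across the three groups, with each mouse as a replicate, and report that the gene is needed for a normal thymic iNKT population.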